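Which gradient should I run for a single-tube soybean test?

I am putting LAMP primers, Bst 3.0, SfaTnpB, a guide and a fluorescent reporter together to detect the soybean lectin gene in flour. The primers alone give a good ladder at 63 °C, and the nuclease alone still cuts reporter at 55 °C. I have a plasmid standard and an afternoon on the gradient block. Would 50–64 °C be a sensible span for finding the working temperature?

Most people would scan the usual LAMP range and favour the brightest ladder, but that centres the search about 10 °C too high. Every activated nuclease cuts many reporters, so detection needs less amplicon than a gel can show. Keeping the nuclease working matters more than yield, and activity alone at 55 °C does not guarantee activity in the full mix.

1. Take 55 °C as a ceiling. Run complete reactions at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 target copies, pairing each with a no-template control.

2. Rank them by reporter fluorescence above that control. Keep a bright reaction even if its gel lane is empty. Gels and intercalating dyes will pull you too hot.

3. Test whether the LAMP components suppress cleavage. Give the nuclease a fixed amount of heat-inactivated amplicon alone, with primers, with polymerase, and with both.

4. Titrate down whatever inhibits. Try primers at a third of their starting concentration, with polymerase and the other LAMP reagents reduced by about 30%. Keep 250 nM nuclease, 750 nM guide and 250 nM reporter.

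5. Repeat the cooler temperatures with this mix, diluting template to a few copies per microlitre. Choose the one that consistently detects the lowest input in a fixed time with negative controls. Break ties by signal strength, and extend the range if an edge wins. Expect about 46–48 °C, with 40 minutes as a starting time.

6. Compare with qPCR on real flour extracts and related legumes, since cooler reactions may misprime more.

These figures rest on one enzyme pair and few targets, so let your own scan decide. The 42 and 44 °C wells are exploratory. It is also unsettled whether hotter reactions fail through heat inactivation or excess amplicon. None of these temperatures carries over to thermophilic nucleases or two-step assays.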